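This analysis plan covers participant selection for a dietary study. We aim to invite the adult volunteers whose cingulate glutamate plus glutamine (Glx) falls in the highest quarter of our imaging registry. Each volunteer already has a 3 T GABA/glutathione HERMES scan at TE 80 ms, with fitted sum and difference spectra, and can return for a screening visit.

The natural first choice is to sort volunteers by sum Glx, which avoids subtraction. However, it can reflect linewidth and typically varies more between adults, relative to its mean, than GABA difference Glx. Neither reliably sorts people as short-TE PRESS would, and rescaling would select exactly the same volunteers. We will therefore acquire short-TE PRESS at screening and select on that. Because evidence across laboratories is mixed, we will check each estimate's SD/mean and linewidth correlation locally. Future HERMES-only screening will require a consistency intraclass correlation with PRESS above about 0.75.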